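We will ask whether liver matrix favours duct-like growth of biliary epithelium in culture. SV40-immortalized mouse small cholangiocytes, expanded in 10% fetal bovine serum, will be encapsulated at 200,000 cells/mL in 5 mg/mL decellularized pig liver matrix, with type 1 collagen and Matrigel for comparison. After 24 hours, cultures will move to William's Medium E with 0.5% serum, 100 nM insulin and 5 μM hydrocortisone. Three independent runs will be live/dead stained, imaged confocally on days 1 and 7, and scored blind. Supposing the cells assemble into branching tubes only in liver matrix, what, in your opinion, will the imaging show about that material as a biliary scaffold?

A cholangiocyte in this experiment is first detached, suspended in cold, neutralized matrix and warmed as the gel sets. It spends some tens of minutes rounded and unanchored, then has a day in serum to attach and recover. The day 1 image therefore records starting distribution and survival.

The fall to 0.5% serum could starve it, making the comparison one of survival alone. However, it still receives a rich medium, insulin, hydrocortisone and matrix contact, and SV40 immortalization reduces its dependence on serum. It will probably divide more slowly while continuing to migrate and join neighbours. Cells in all three gels experience the same change, and the viability stain would reveal substantial death in the comparators.

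Over the next six days, the cell feels stiffness and fibre structure as well as binding ligands. These could contribute considerably to branching, but they are properties of the scaffold, so they affect the explanation without undermining the comparison. On day 7, roughly half an hour in stain is too brief to create or dismantle a multicellular network.

The imaging should show predominantly live cells progressing from scattered cells to branching tubes in liver matrix, with probably cysts or aggregates in Matrigel and spread cells or clusters in collagen. That supports liver matrix as the better scaffold for duct-like growth of this line under these conditions. Mature biliary function would require separate polarity and transport measurements.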